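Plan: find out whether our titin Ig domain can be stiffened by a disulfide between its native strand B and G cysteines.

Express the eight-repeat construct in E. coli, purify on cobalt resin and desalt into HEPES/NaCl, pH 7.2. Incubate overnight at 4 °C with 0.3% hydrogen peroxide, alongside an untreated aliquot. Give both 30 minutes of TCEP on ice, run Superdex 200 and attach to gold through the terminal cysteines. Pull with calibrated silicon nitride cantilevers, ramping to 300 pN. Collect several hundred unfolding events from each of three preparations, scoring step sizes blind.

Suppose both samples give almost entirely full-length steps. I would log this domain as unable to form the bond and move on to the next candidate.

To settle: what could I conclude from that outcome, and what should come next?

A disulfide between strands B and G would shield much of the domain from extension, producing clearly shorter steps. Full-length steps therefore indicate that the bond was absent from the domains that unfolded. A force of 300 pN is far too low to break it mechanically, and gel filtration should remove TCEP before pulling exposes it. Oxidized domains might resist unfolding altogether, but traces containing nearly eight full steps would exclude that explanation.

Absence during pulling does not establish inability to form the bond. TCEP follows the oxidation and could erase its product. A buried disulfide may well survive 30 minutes on ice while the terminal cysteines are freed, so the step is reasonable, but that protection has not been shown for this domain.

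Burial also creates the opposite difficulty. Peroxide reacts mainly with thiolates, and cysteines in a folded hydrophobic core at 4 °C may remain protonated and poorly accessible. If they do react, 0.3% peroxide, roughly 90 mM, could convert the sulfenic intermediate into sulfinic or sulfonic acid before its partner attacks. Unreacted, overoxidized and re-reduced domains would all give full-length steps. The untreated aliquot cannot distinguish them, and additional preparations would simply repeat the same chemistry. Nothing in the plan independently shows that the treatment can deliver an intact internal disulfide.

I am confident that logging this domain as unable to form the bond would risk a false negative. Record only that no disulfide was detected under these conditions, leaving stiffening untested, and take up to two steps before moving on. First, examine aliquots from before and after TCEP by nonreducing peptide mass spectrometry, blocking free thiols during denaturation, to distinguish free, overoxidized and linked B and G cysteines. Second, repeat the preparation according to that result, using milder reduction if the bond was lost, or oxidative refolding in a glutathione redox buffer if it never formed. Continued failure would then be reasonable grounds for choosing the next candidate.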